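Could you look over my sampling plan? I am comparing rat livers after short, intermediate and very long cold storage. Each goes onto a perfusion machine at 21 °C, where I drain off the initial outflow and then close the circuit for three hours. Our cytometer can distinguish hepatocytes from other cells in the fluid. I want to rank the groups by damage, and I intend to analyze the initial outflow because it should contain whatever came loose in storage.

Analyze the recirculated perfusate instead. Severely injured livers release their intact hepatocytes late, so their initial outflow can show a hepatocyte share roughly eightfold below that of moderately injured livers, reversing your ranking.

Divert the first 100 ml, recirculate about 400 ml for three hours, and collect the mixed reservoir before any fresh flush. Compare groups by 100 × hepatocytes / all nucleated cells, with higher values indicating worse injury. The evidence is limited, so confirm that this share rises with aspartate aminotransferase in your own livers.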